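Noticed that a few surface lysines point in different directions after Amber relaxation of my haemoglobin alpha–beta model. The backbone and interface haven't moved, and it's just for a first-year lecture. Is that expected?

Yes, that's expected, and the model is fine for your lecture. Amber relaxation adjusts atoms to remove clashes and tidy the geometry. Surface lysines have long, flexible side chains with little holding them in place, so they are among the likeliest to shift. They sample many conformations in solution too, and their tips are often poorly resolved in crystal structures. With the backbone and interface unchanged, there is nothing to fix.

Use the relaxed version and show it as a cartoon with one colour per chain, which hides the lysines anyway. If the model came from AlphaFold2, it won't include the haems, and an alpha–beta pair is only half of the haemoglobin tetramer. For teaching oxygen binding or cooperativity, the experimental human structures 2HHB (deoxy) and 1HHO (oxy) are handy. Download the biological assembly to get all four chains.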